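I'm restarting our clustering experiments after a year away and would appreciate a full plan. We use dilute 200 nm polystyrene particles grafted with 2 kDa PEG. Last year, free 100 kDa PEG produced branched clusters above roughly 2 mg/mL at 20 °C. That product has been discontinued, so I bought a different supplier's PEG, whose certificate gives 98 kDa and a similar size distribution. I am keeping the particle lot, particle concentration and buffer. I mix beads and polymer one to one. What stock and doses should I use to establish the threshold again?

Use last year's threshold as your estimate and bracket it in the usual way. A change of PEG needs special care when long free chains are replaced with short ones of about 2–8 kDa. On grafted beads, onset can then climb some 40–50-fold, much more than simple scaling predicts. Your new free polymer is 98 kDa, effectively the same length as the old one, and the 2 kDa figure describes only the attached layer. You should therefore expect onset near 2 mg/mL again.

1. Dissolve the new PEG at 10 mg/mL in your usual buffer. Mix gently until it is uniform, because undissolved material would make the doses unreliable.
2. Prepare polymer solutions at 0, 2, 3, 4, 5, 6 and 8 mg/mL.
3. Combine each with an equal volume of beads at twice their working concentration. The final polymer doses will be 0, 1, 1.5, 2, 2.5, 3 and 4 mg/mL, which leaves room for a modest difference between suppliers.
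4. Cap the tubes and store them near 20 °C. Warming can change how long PEG interacts with these particles and would spoil the comparison with last year.
5. Examine samples by microscopy or light scattering, comparing each with the polymer-free tube. Look for strings and branched clusters, which may stay suspended. If you use dynamic light scattering, allow for the viscosity of each polymer solution.
6. Take readings after one day and at intervals for up to two weeks, since clusters made by long chains can equilibrate slowly.
7. Record onset as lying between the highest dispersed dose and the lowest clustered dose. Add intermediate doses if you need more precision, or extend the series modestly if the transition falls outside it.
8. Dilute a clustered sample to well below onset and check that it redisperses, as depletion flocs should.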